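Cultured cerebellar granule neurons take about fourteen days to settle electrically. Before then, suppressing the channel partner DPP6 can seem to do little, probably because its effect grows with maturity. Recording more young cells cannot enlarge that effect.

Similarly, some marrow progenitors yield few dendritic cells at the standard one-week harvest but peak after two, probably because they pass through several stages. In both, replication merely confirms a premature answer.

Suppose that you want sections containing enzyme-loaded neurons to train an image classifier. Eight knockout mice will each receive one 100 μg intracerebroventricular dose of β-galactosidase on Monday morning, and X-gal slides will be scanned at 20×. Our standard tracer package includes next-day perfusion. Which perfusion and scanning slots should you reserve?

Your bookings would inherit an interval meant for something quicker, which can leave a slower signal invisible. Tuesday's brains are your young neurons or week-old marrow: all eight could supply stained vessels and almost no positive neurons for training.

This enzyme becomes visible in hippocampal neurons by 48 hours, well after it has spread through the brain. Reserve perfusion for Wednesday, a full 48 hours after dosing. The peak is unknown, so put any second group on Thursday or Friday. Book scanning to follow those collections and their staining, and inspect CA3 first. Vessel-only staining calls for a later collection.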